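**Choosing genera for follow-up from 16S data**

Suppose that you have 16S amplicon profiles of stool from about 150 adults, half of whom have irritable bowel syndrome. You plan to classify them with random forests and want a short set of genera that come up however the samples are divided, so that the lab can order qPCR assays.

1. Fit 20 forests on each of ten 80/20 splits, because single forests rank noisily.
2. Rank genera by each split's mean Gini importance. In shotgun gut data, SHAP leaves fewer unanimous features, sometimes none, while AUC gives no warning.
3. Keep genera above the ranking's knee in all ten splits, to exclude chance picks.
4. Count SHAP's unanimous genera from the same forests, at its knee and at matched list size, because labs report differing results and 16S goes beyond the shotgun evidence.
5. Unless that comparison favors SHAP, order assays from the Gini list.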